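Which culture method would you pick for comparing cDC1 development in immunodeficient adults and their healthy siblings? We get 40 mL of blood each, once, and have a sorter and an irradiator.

I'd culture sorted CD34+ cells directly on human marrow mesenchymal stromal cells (MSCs) plus OP9-DLL1, since non-mobilised progenitors can grow poorly on OP9 stroma alone. Skip pre-expansion, which can fail or mask a defect.

- Expect roughly 5,000 to 10,000 progenitors per sample, possibly fewer from patients. Freeze PBMCs and run siblings together.
- Seed 1,000 per round-bottom 96-well, in triplicate, on 2,250 MSCs (16 Gy) and 750 OP9-DLL1 (30 Gy) plated a day earlier.
- Use IMDM with 10% FBS, 50 µM β-mercaptoethanol and, in ng/mL, FLT3L 100, SCF, TPO and GM-CSF 5 each, IL-7 1 and M-CSF 0.5, changing half weekly.
- At days 14 to 21, count CD45+ CLEC9A+ CD141+ cells per input progenitor.

Add plain OP9 wells if cells allow, as these suit pDC comparisons better. Not every lab needs MSCs, so rehearse on healthy blood with and without them. Reserve 1 mL of each sample for fresh DC counts.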